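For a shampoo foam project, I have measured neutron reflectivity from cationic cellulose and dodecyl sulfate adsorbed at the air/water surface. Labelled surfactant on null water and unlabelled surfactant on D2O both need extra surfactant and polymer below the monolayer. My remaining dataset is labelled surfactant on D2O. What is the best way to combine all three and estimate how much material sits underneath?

Estimate it for each contrast before accepting one number. Labelling may shift the buried material's coverage, even when two datasets agree. Simulate each from zero upwards, removing the buried surfactant and its cellulose together, because your last contrast mainly sees the cellulose. Tie the monolayer, its bound polymer and the layer thicknesses, but release both buried fractions by contrast, including zero. Return to complete tying unless the improvement is clear. Zero only means nothing was resolved. Any shift's direction and size are unknown here, so run replicates and ellipsometry on every composition.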